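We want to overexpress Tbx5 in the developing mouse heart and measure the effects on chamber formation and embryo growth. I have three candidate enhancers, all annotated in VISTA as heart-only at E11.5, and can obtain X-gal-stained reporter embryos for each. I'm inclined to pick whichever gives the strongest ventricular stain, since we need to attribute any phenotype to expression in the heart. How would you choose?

I would examine the livers before ranking the hearts. Some enhancers with a heart-only annotation are also active in embryonic liver, and expressing Tbx5 there could confound your growth phenotype. The examples rest on expert assessment and single-embryo pictures that weren't quantified, so they can't tell us whether yours are affected.

Ask a colleague who hasn't seen the annotations to score the whole mounts expressly for liver. Start with any candidate accessible in human fetal liver, but do all three, because accessibility is a lead of uncertain value and a closed element may still drive expression.

Next, cut 5 µm paraffin sections from a few embryos that still seem negative, using xylene-free embedding to be safe. View them in bright field and with H&E. Trust them only if a known positive liver processed alongside remains blue and a stained nontransgenic liver is free of stain.

If sections expose reporter activity that rescoring missed, section every remaining candidate before clearing it. If they agree, the deliberate whole-mount calls will do. Then choose the strongest ventricular enhancer whose liver stays negative.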